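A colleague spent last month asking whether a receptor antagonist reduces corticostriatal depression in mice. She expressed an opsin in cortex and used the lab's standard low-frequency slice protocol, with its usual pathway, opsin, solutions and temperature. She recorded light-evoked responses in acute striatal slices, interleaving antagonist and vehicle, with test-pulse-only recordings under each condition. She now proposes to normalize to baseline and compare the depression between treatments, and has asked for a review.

Borrowing an induction protocol becomes risky when it is moved from slices into an awake animal. Some protocols survive the move and others do almost nothing. In the awake mouse orbitofrontal–dorsomedial striatal pathway, for example, theta-burst and 5 Hz can leave responses unchanged, while minutes of 60 Hz depress them. That evidence is limited and labs disagree, so anyone making the move should check against controls in their own animals.

Her recordings, however, were made in acute slices, under the conditions for which the protocol was established. Nothing is being transferred, and she needs no new protocol screen. She should proceed as proposed.

1. Apply the lab's usual criteria for baseline stability and recording quality, with treatment labels hidden.
2. Measure each response in the same window and average the measurements in one-minute bins.
3. Normalize each recording as 100 × amplitude / mean baseline amplitude, so that slices with large responses do not dominate.
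4. Average over the lab's standard late window, fixed before looking at the treatment difference. Subtract 100 to obtain the percentage change.
5. Average slices from the same mouse within each condition, since they are not independent animals.
6. For vehicle and antagonist separately, subtract the change in test-pulse-only recordings from the change after induction. This accounts for rundown and for any drift caused by the drug.
7. Subtract the vehicle estimate from the antagonist estimate. Report the difference with a confidence interval, preserving the pairing wherever a mouse contributed to several conditions.
8. Plot all four time courses, so that readers can see the depression under vehicle.

A positive difference whose interval excludes zero supports the reading that the antagonist reduces depression in these slices. Her design answers her question, and the analysis can go ahead.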